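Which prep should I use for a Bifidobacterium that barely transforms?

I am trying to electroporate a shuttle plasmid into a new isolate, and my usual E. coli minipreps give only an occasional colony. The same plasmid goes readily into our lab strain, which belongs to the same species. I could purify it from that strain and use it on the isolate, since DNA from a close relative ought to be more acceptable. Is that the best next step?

Best answer: Retransform your verified plasmid into dam⁻ dcm⁻ E. coli and purify it there instead. Restriction–modification systems vary within a species, so your lab strain's methylation may offer no protection at all. It can even give fewer colonies than unmethylated DNA, possibly by attracting enzymes that cut methylated sites. Nobody knows yet how often that happens. Reserve Bifidobacterium donors for cases where they derive from your recipient or are demonstrably compatible. To check yours, electroporate equal masses of both preps into one batch of the isolate, in triplicate.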